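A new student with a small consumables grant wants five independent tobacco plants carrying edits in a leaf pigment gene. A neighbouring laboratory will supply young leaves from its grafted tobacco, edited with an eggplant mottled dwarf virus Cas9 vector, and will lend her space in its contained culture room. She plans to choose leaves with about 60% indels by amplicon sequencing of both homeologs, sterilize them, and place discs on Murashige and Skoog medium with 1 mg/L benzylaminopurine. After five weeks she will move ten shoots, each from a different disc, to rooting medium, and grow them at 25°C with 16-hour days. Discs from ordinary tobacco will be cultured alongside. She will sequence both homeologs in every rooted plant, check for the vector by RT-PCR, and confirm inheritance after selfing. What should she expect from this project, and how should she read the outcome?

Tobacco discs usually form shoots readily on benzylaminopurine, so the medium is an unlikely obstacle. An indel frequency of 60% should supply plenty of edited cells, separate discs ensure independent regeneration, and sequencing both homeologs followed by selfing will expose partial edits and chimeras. The leaf figure predicts the plants, however, only if the cells that make shoots are a fair sample of the leaf. Editing here comes with infection, so any advantage that uninfected cells have in culture would enrich for unedited shoots before rooting even begins. The ordinary discs could not reveal that.

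How large the gap is cannot be calculated, and had to be found by regenerating such tissue. With this vector, leaves near 60% tend to give only about three edited plants in ten, and complete knockouts are rarer still. An advantage for uninfected cells is the likely explanation, though it is unproven.

Ten shoots will therefore probably leave her short. She should root about thirty, each from its own disc, and genotype the first ten to check her actual rate before paying for more. A majority of unedited plants would be the normal outcome and no reason to blame the guide or her handling. Her five lines should be those whose edits pass to vector-free seedlings.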